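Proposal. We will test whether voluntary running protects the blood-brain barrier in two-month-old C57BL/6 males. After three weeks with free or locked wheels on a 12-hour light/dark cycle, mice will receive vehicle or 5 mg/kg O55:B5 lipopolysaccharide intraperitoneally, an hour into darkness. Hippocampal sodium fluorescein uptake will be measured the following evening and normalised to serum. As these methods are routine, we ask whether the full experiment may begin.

Review. The design delivers one large challenge and measures whichever animals remain a day later. Where the amount needed for a clear response overlaps the amount that kills, the worst affected subjects drop out of the data.

A single evening injection of 5 mg/kg can cause deaths in these mice. If the leakiest sedentary animals die, their group will look healthier than it was, and a benefit of running could be missed. Retreating to 3 mg/kg may leave almost no leak to protect against.

I would replace the challenge with 2 mg/kg intraperitoneally, one hour after lights-off, on each of two consecutive days, and give fluorescein 24 hours after the second injection. This lower, repeated dose can yield consistent leak with very few deaths, although the reason is unknown and findings differ among laboratories. Before committing the runners, please try it in a small sedentary cohort with time-matched vehicle controls. Record weights, apply humane endpoints, and confirm both survival and a clear rise in uptake.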